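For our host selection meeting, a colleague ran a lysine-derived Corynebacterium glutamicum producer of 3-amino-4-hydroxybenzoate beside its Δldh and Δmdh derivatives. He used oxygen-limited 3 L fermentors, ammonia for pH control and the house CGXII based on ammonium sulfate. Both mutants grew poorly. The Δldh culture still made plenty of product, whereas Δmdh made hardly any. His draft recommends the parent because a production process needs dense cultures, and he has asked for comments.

The draft should treat the two mutants separately. Setting Δmdh aside is reasonable, since it offers neither growth nor product. Rejecting Δldh is premature, because the house medium has no urea. Its growth deficit, even one of around half, may largely vanish when urea is supplied, leaving it the better production host.

I recommend the following revisions and work.

1. Add a column showing titre over dry cell weight at a single harvest time, and base the shortlist on it. Keep the titre column beside it, because sparse cultures can give misleadingly large ratios.
2. Most importantly, repeat the parent and Δldh with and without urea, replicating each condition. Supplement the existing recipe with 5 g/L from a filter-sterilised stock. If there is room for just one mutant run, give it urea. Have acid ready, since pH may initially drift upwards.
3. Standardise agitation, aeration and working volume. A dissolved oxygen value of 0 ppm does not show that transfer rates match.
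4. Report ammonia consumed, ammonium remaining, amino acids and organic acids. With acid concentrations in mol/L, 14 × (lactate + acetate + 2 × succinate) estimates the grams of nitrogen dosed per litre. A strain making far less acid is fed far less nitrogen.
5. Accept the rescue if biomass and glucose uptake come close to the parent's and production stays higher. Check for extra succinate and acetate.
6. Base the final recommendation on titre, yield and volumetric productivity from fed-batch runs of both strains in the rescuing medium. The margin will probably be smaller than the per-biomass figure.

The report should leave the mechanism open. Urea could act through nitrogen or through CO2 that supports succinate formation and NAD+ regeneration. Separate, equivalent additions of ammonium and bicarbonate would help distinguish these. The evidence for rescue is slim, and 5 g/L is simply the standard CGXII amount.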